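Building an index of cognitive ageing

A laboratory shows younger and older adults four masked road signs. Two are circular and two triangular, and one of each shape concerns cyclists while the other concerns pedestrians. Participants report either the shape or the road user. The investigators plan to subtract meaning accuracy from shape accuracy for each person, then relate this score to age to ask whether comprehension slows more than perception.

Accuracy under masking combines trials on which the sign was seen with trials on which the answer was guessed. If the mask hides triangles best, an apparently empty display favours "triangle", yet favours neither road user. The difference score then includes a guessing bonus, (c − 0.5)(b − a)/2, where a and b are the probabilities of seeing triangles and circles and c is the proportion of "triangle" guesses. Age could alter any of these without affecting comprehension. Equating the groups' average accuracy does not remove the bonus.

Before computing scores, give both groups a present/absent task with a jittered mask, half blanks and delays spanning chance to ceiling. Obtain d′ = z(hit rate) − z(false-alarm rate) for each person, sign and delay. Compare signs at intermediate delays, adjust their individual contrasts, and retest until the possible bonus is small beside the expected age effect. Each person's settings must then stay the same for both judgements.

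Direct evidence for this correction is lacking, so retain a detection block and inspect errors by sign in each age group.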